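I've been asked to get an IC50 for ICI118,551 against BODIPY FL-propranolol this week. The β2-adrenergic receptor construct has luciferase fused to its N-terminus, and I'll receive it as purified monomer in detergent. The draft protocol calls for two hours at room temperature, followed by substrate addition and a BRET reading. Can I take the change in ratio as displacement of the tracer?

These ligands remind me of live-cell bystander BRET with overexpressed β2 receptors, where low ICI118,551 concentrations increase the signal after two hours at room temperature and the incubation belongs on ice. But my receptor is a solubilized monomer carrying its own donor. Nothing can travel to a cell surface, leak from intracellular sites or gather around a separate membrane luciferase. A falling ratio here means displaced tracer. I'll keep the two hours at room temperature, normalize to the tracer-only change and fit the ordinary one-site curve.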